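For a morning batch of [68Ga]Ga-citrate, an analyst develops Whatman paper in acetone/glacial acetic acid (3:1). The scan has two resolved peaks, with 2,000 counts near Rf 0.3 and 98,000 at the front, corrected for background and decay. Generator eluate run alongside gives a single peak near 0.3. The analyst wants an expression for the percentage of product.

Start with what contributes to each peak. Let P be the product counts, G the free gallium counts, and T the total on the strip. If a fraction m of free gallium travels with the product, the front contains F = P + mG. The measured percentage is therefore

100F/T = 100P/T + 100mG/T.

The last term matters when paper is developed in aqueous acetate. There, free gallium can separate into peaks near Rf 0.2 and 0.95, with the faster one hidden by product, and changing to iTLC-SG is the remedy. That behaviour is not consistent across laboratories, so check any system locally with eluate alone.

This paper, however, was developed in acetone/glacial acetic acid, which holds free gallium near 0.3 and takes product to about 1. The eluate strip supplies the check, since it has no front peak. Thus m is effectively zero, F equals P, and the ordinary ratio applies:

Purity = 100 × 98,000 / 100,000 = 98%.

The analyst can keep the paper method and report 98%, which exceeds the customary 95% limit.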